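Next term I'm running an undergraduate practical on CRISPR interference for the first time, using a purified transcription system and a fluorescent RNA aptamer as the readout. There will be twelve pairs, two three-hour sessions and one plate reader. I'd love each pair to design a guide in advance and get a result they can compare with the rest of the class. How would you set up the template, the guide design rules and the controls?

I'd give everyone the same linear PCR template, with a strong sigma70 promoter, about 250 bp of PAM-rich target sequence, then scaffolded Broccoli and a terminator. Putting the aptamer last keeps blocked transcripts dark. Use E. coli RNA polymerase holoenzyme, which shows a clear strand preference. T7 is a cheaper, brighter fallback, but can be harder to block.

Have each pair choose a unique 20-base spacer beside an NGG PAM, with 40 to 60% GC and no strong hairpins. Keep targets at least 50 bp past the start site and outside the aptamer. Assign six pairs to each strand and collect predictions: guides that pair with the non-template strand should repress best. Order synthetic sgRNAs a month ahead, since student-made RNA adds variability. Have every guide start exactly at its spacer, because an unpaired 5′ tail can weaken template-strand blocks and skew the class comparison.

Start with 20 µL reactions containing 10 nM template, 50 nM polymerase, 100 nM dCas9, 150 nM guide, 0.5 mM each NTP and 20 µM DFHBI-1T. Use Tris buffer at pH 7.5 to 8 with 10 mM magnesium, 1 mM DTT and 100 mM KCl, as the aptamer needs potassium. Allow ten minutes for guide loading and twenty for DNA binding, then add polymerase. Start with NTPs at the reader, and read every two minutes for an hour at 37°C, near 470 nm excitation and 505 nm emission.

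Each pair runs their guide, a non-targeting guide and your validated blocking guide in duplicate. Those 72 wells fit on one sealed, black 384-well plate, alongside shared no-template, no-dCas9 and guide-only controls. Pairs report their background-subtracted linear slope as a percentage of their own non-targeting control, and the class plots this by position and strand.

Use session one for pipetting practice and a controls-only run, and session two for the comparison. Pilot everything beforehand with the same reagent batches, fix the gain, and save the data for anyone whose wells fail.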